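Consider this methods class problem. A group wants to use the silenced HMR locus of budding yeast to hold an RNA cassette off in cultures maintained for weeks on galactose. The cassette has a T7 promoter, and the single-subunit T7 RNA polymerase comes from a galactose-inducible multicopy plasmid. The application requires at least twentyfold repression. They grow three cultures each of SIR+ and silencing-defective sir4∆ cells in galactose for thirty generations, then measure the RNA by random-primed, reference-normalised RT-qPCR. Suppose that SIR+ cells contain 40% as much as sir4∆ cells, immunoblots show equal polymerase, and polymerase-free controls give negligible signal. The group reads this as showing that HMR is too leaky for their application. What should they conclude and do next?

Your 40% corresponds to 2.5-fold repression, whereas the application needs 5% or less. To rescue HMR, something between transcription and the final qPCR ratio would have to distort the comparison about eightfold, so it is worth asking what could.

The assay counts templates, and random priming does not distinguish strands or start sites. Contaminating DNA or transcription by a host polymerase could therefore add a background that compresses the ratio. Both would also appear without T7 polymerase, however, and those controls are negligible. The signal depends on the intended enzyme.

Next, the strains might contain different amounts of that enzyme, since multicopy plasmids vary and thirty generations allow selection against costly expression. The equal immunoblots argue directly against this. Abundant polymerase might overwhelm silencing that would hold against a weaker challenge, but this is the expression system they intend to use, so that would explain the failure without excusing it.

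RNA abundance also depends on decay and on the reference transcript. From yeast biology, I know that deleting SIR4 derepresses the silent mating information and changes cell-type gene expression. That could shift the ratio modestly, but nothing here suggests an eightfold change in an ordinary reference or in the stability of this RNA. Besides, accumulated RNA is what they need to keep low.

Could the signal be left over from before silencing was established? Thirty generations would have diluted it away, and that duration is a reasonable test for prolonged culture. Finally, the average might conceal a mixture of fully silent and fully active cells. That matters for mechanism, but the culture would miss its specification either way.

None of these alternatives rescues the design, and I am confident that the group's reading is right. They should conclude that HMR represses this T7 cassette only about 2.5-fold under their operating conditions, without extending that claim to ordinary yeast promoters. They should drop HMR as the off switch and move to another design, such as keeping the polymerase itself off until the RNA is wanted.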